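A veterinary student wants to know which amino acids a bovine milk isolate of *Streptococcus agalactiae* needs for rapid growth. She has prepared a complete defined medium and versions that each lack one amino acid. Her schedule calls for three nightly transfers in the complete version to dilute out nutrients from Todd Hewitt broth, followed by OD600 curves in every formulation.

**1. Which part of her schedule could change what she is measuring?**

The nightly transfers could. Defined medium can enrich mutants of FabT, the repressor of fatty acid synthesis, within one to three overnights. Her curves might then describe a population genetically different from the milk isolate.

**2. How can she remove broth nutrients instead?**

She should grow three colonies separately overnight in Todd Hewitt, subculture to OD600 0.4, and save pellets. After two washes in defined medium lacking sugar and the tested amino acids, she should inoculate directly at 0.05. She can then fit the linear stretch of log OD, leaving out the first one or two doublings.

**3. How can she tell whether her isolate is affected?**

The selection is established for just one background and recipe, so she must look. She should sequence *fabT* from whole inoculum and endpoint populations, watching for mixed peaks and remembering that variants below roughly 15–20% can hide. Before restoring the transfers, she should confirm that triplicates stay wild type after one and three passages in both media.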